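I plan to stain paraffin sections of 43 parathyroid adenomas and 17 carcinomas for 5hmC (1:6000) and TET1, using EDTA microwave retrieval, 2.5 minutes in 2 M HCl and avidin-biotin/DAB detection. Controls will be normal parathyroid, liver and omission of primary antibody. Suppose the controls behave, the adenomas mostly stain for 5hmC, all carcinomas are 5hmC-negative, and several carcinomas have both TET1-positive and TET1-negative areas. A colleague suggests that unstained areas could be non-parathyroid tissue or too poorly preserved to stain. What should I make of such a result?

Let's suppose we conclude that carcinomas lose 5hmC and turn out to be wrong. Our normal parathyroid and liver show that the reagents worked, but they cannot tell us how each carcinoma block was fixed or stored. Large tumours can fix unevenly, and rare cases may come from older archives, so our colleague has identified something those controls miss.

How much damage would we need? It would have to abolish staining throughout all 17 carcinomas while sparing most of 43 adenomas. Poor fixation usually gives gradients or patches, and 5hmC is a stable DNA modification, here exposed by both heat and acid. We also have carcinoma regions that stain for TET1 yet lack 5hmC. The two targets have different retrieval needs, but that argues against generally ruined tissue. Preservation is therefore an unlikely explanation for the 5hmC result, although it is more plausible for an individual TET1-negative patch.

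Could we be scoring the wrong tissue? Carcinomas contain fibrous bands and can invade their surroundings, but we can usually recognise these on the counterstain and an adjacent H&E section. Stromal and endothelial nuclei also normally contain 5hmC, so their presence would not readily explain uniform negativity. In fact, they give us an internal control on the slides we already have, since positive vessels beside negative tumour nuclei show that staining worked at that spot.

We should therefore read this as real, marked loss of 5hmC in the carcinomas, meaning below detection at this dilution, with probably heterogeneous TET1 expression. We can answer our colleague by checking those internal positives and the morphology, adding PTH or GATA3 on an adjacent section for any doubtful patch. Because 5hmC is also absent where TET1 is present, loss of TET1 protein alone cannot explain the pattern. We have a promising marker of carcinoma, with its specificity depending on how many adenomas are also negative.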